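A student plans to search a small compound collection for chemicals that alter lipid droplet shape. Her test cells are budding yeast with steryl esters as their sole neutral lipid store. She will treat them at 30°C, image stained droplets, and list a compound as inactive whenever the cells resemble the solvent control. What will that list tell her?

Ordinarily, matching the solvent control means inactivity, but this assay may miss real effects.

**Why might it miss them?** At 30°C, these cells can have few, small droplets, and even seipin deletion can look mild.

**What should she try?** She should run 24-hour cultures at 37°C alongside 30°C, checking viability because warming also changes membranes. In BY-derived cells, warming increases droplet number and makes the seipin defect pronounced. Its benefit for compounds is untested.

**When does a negative count?** She should accept one only when a parallel seipin deletion is clearly abnormal.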